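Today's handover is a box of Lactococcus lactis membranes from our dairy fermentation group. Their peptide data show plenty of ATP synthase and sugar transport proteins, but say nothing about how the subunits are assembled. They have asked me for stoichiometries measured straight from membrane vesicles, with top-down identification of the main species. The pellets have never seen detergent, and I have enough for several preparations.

My first instinct is to desalt until no glycerol remains, then add 0.1% 3-nitrobenzyl alcohol as I would for proteoliposomes. But those can be a thousand parts lipid to one of protein by moles, and these membranes are probably nearer 30–50. Gentler supercharging should release the complexes. Meanwhile, such protein density invites aggregation, and I cannot afford to lose the spray halfway through 2,000 microscans.

That makes glycerol itself the better fit, since it is both a weak supercharger and a membrane stabilizer. After nitrogen cavitation and cleanup at a 100 kDa cutoff, I will make up the vesicles in 5% (v/v) glycerol and 500 mM ammonium acetate, aiming for 300 μg/mL protein. I will pull one batch of 4–5 μm tips and set the source to −160 V and 300 °C.

Support for this recipe is slim, so one tube stays glycerol-free and gets exactly the same treatment. Before starting fragmentation, I want to see the glycerol tube give more resolved complexes at just 5 V in the collision cell, and hold its signal.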